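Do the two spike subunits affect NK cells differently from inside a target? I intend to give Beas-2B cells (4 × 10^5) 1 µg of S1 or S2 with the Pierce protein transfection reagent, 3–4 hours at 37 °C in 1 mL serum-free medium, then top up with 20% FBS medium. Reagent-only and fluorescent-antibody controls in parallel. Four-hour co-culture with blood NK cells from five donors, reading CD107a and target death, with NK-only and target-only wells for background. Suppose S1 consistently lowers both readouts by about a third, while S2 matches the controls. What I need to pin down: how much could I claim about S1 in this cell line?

The delivery reagent is a cationic lipid, which can stress membranes as well as carry protein, and the hours without serum add further stress. The subsequent serum can also shift Beas-2B cells away from their usual epithelial state. Any of these could change NK ligands or background death. However, the reagent-only, antibody and S2 wells receive the same handling, so an artefact would have to be specific to S1 and large enough to remove a third of the response. Similar target-only death across arms would make that unlikely. High background death could compress calculated killing, but would not readily explain a matching fall in CD107a, which is measured on the NK cells.

The protein preparation could also act from outside. Lipid complexes can remain on the surface, and free S1 or its storage additives could reach the NK cells. Ordinary washing before co-culture should remove most soluble material, while endotoxin would tend to stimulate rather than suppress. This is a modest concern for the effect itself, although an S1-without-reagent well is needed to attribute it firmly to internalised protein.

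Finally, loading depends on the cargo, so uptake of fluorescent antibody shows that the procedure works without proving equal delivery of S1 and S2. That limits the interpretation of the S2 result but does not undermine the S1 comparison with its controls.

The supported claim is that transfecting Beas-2B cells with S1 protein reduces NK degranulation and killing by about a third across these five donors, while S2 applied in the same way has no detectable effect. Staining for each subunit inside the cells, together with the no-reagent well, would justify the stronger wording of an intracellular, subunit-specific action. The experiment does not identify the mechanism or show that the same happens in primary airway cells or during infection.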